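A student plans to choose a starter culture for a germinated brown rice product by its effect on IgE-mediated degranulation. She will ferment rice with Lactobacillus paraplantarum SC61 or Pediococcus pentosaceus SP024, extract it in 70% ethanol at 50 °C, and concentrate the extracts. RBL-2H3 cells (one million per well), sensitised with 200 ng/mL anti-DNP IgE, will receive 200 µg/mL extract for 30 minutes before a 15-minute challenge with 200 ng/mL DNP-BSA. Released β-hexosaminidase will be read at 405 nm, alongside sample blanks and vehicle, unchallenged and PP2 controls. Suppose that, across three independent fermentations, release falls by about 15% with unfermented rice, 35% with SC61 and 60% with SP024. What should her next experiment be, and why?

The β-hexosaminidase assay works best with defined compounds that leave the cells, buffer and reporter enzyme alone, so it is worth asking whether a crude ferment does the same.

Toxicity is the obvious worry, but membrane damage releases the enzyme, which would raise the signal. To mimic 60% inhibition, the extract would have to disable or remove over half the cells within 45 minutes without appreciable leakage. That is unlikely for a rice extract at 200 µg/mL. Fermentation acids are also a weak explanation: even pure lactic acid at that dose would be only about 2 mM, which a properly buffered medium should largely absorb. Finally, extract components could inhibit the enzyme itself, which sample blanks would miss. They would have to be quite potent after dilution into substrate, but this is easily checked.

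The likeliest reading is that fermentation increases real inhibitory activity, with SP024 the better starter. Her next experiment should be a dose-response comparison of all three extracts, at roughly 25 to 400 µg/mL, to establish whether that advantage holds across doses. She can include a matched viability plate and add extract to supernatant from stimulated cells to check enzyme interference. If histamine release confirms the ranking, she should take SP024 forward.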